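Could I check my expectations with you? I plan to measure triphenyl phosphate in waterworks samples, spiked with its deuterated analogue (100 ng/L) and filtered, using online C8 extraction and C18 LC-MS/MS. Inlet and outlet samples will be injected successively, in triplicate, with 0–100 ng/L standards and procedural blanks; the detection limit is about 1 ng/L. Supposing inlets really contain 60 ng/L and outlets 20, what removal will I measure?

What catches my eye is that outlets follow inlets through the same online cartridge. Triphenyl phosphate is fairly hydrophobic, so a little could linger there or in the injector, raising the next reading and understating removal. How much would it take, though? Your inlet is only three times your outlet. If we allow 1% carryover, which is fairly generous for a system flushed by an organic gradient, that adds about 0.6 ng/L to 20 and moves removal from 67% to 66%. Even 5% would cost only three to five percentage points, and it would show up in a blank run after the top standard, or as a high first injection in an outlet triplicate. That is too small to change your conclusion.

The deuterated analogue goes in before filtration, so it corrects for filter losses, extraction recovery and differences in ion suppression. Both concentrations are also within your calibration range and well above the detection limit. I'd expect you to measure close to 60 and 20 ng/L, giving about 67% removal.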